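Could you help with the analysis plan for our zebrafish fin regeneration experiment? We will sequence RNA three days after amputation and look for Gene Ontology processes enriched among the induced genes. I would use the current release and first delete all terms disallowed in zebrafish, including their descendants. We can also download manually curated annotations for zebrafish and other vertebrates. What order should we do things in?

Compare before you delete. For green plants in the April 2024 ontology, this cleanup erases curated annotations, including some on Arabidopsis root genes, because their terms descend from disallowed ones. That isn't established for fish or your release, but if it holds, real functions would never reach your test.

Generate your deletion list with and without "regulates" links, and intersect both versions with curated zebrafish annotations, widening to vertebrates if coverage is thin. If nothing matches, delete. Otherwise, read the sources, reassign annotations where better terms fit, exempt sound terms, discard unsupported annotations, and delete the remainder.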